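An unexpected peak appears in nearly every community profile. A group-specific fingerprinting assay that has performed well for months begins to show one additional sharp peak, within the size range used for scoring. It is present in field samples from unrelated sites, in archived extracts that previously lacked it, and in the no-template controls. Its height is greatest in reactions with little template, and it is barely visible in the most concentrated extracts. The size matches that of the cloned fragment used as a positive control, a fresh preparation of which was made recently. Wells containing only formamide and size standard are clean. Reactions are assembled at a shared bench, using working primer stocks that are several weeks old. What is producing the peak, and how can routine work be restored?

The peak is almost certainly positive-control plasmid contaminating PCR setup, probably through the working primers. A trace competes best when sample template is scarce, and the clean formamide wells clear the instrument.

1. Replace working primers, water and master mix from unopened stocks.
2. Clean the bench, racks and pipettes with 10% bleach, then rinse.
3. Assemble reactions away from plasmids and PCR products, using dedicated pipettes and filter tips.
4. Dilute the control elsewhere to about 1,000 copies per reaction and add it last.
5. Resume once eight no-template controls run clean.

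To locate the source, swap old reagents individually into a clean mix. If the peak persists with fresh reagents, reorder the primers and change pipettes. Retest extracts opened recently, and rerun affected samples, because subtracting the peak could erase a real type.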